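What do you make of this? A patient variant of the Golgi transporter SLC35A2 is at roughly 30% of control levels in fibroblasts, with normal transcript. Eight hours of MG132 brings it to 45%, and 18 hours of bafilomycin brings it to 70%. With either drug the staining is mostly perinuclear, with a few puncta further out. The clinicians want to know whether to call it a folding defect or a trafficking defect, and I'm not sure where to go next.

I wouldn't give it either label yet. My best bet is a destabilised protein that is at least partly cleared in lysosomes, but misfolding can cause that too. The two rescues can't be ranked, because 45% in eight hours and 70% in 18 hours represent similar rates of accumulation. Perinuclear staining could also be Golgi, clustered lysosomes or an aggresome. Even if it is Golgi, prolonged bafilomycin may hold a poorly retained protein there, so that wouldn't show normal retention or exclude lysosomal loss.

I'd go in this order:

1. Locate the protein in untreated cells, co-staining with calnexin, GM130 or TGN46, and LAMP1. ER retention favours misfolding, whereas Golgi staining shows that some passes ER quality control. If the perinuclear signal is ambiguous, two to three hours of 10 µM nocodazole scatters Golgi ministacks and makes them easier to distinguish.
2. Repeat the inhibitors for a matched eight hours in patient and control cells, including 100 µM leupeptin plus 10 µg/ml each of E64d and pepstatin. Extend that arm to 24 hours for imaging. Greater lysosomal accumulation of the variant would show delivery there without the complication of altered pH. A negative stain is inconclusive because the epitope may still be digested. In that case, blot lysosomes isolated with and without the protease inhibitors for the protein and its fragments. Avoid boiling the samples, as multipass transporters aggregate.
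3. Grow both lines at 30°C or below for 24 to 48 hours. Selective recovery of the variant supports a folding defect, although failure doesn't exclude one. Normal stability in the ER followed by loss from the Golgi would favour faulty retention, but could still reflect subtle misfolding.
4. Measure function by lectin staining, such as GSL-II or VVL for undergalactosylated glycans. If fibroblasts are inconclusive, compare wild type and variant at matched expression in SLC35A2 knockout cells.

SLC35A2 is X-linked, so check which allele the fibroblasts express. X-inactivation or mosaicism could mean that the remaining 30% is wild-type protein from a subset of cells.

For now, I'd tell the clinicians: "The variant is associated with reduced protein despite normal transcript, consistent with increased degradation. Whether folding or trafficking is the primary defect is unresolved."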